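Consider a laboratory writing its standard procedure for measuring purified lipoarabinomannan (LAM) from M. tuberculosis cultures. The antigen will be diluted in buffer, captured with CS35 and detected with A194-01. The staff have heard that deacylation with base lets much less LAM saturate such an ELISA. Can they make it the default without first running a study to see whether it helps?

Yes. The choice follows from how a well produces colour.

First, a sandwich signal requires LAM to be held by CS35 and bound by A194-01. The LAM itself never has to adhere to plastic.

Second, CS35 recognizes arabinan termini, of which roughly a third to a half bear succinate. Base strips these esters along with the anchor's fatty acids, and the product saturates the sandwich at about eight- to tenfold lower concentration, across lineages. In all likelihood newly accessible epitopes account for at least part of this, although separation of aggregates might play a role.

Third, direct coating does require adhesion. Deacylation sharply depresses the CS35 signal in that format, presumably through loss of the fatty acids' grip on polystyrene. A directly coated plate would thus point to the wrong choice.

The procedure is therefore to treat with 0.25 N NaOH, with two hours at 37 °C as an adjustable initial setting, then neutralize, desalt and assay by capture. A mock-treated portion, matched by recovered carbohydrate, serves as a routine control. The laboratory should adopt deacylation now.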